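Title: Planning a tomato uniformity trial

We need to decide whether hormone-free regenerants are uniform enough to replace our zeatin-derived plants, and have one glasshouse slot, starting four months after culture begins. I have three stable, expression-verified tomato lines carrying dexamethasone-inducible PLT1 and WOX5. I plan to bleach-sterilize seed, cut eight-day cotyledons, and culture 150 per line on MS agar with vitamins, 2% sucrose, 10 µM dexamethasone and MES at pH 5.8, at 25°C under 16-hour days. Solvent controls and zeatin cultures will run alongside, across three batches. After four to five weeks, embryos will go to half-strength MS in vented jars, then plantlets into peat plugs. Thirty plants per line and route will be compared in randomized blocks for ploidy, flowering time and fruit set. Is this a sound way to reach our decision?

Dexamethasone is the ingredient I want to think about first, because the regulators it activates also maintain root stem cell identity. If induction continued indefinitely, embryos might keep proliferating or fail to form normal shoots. Could the harm be done before transfer, given that whole cotyledons sit on inducer for four to five weeks? Gene function alone cannot settle that. What has been found experimentally in such tomato lines, on limited evidence so far, is that 10 µM dexamethasone medium covers explants with globular structures that fail to develop cotyledons. Local induction gives fewer embryos, but they can become plants, although the reason and the conversion rate are not established.

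Your controls would give no warning. Bare solvent explants beside crowded induced ones would suggest excellent induction, thriving zeatin cultures would show healthy tissue, and all three lines and batches could agree because they share the same delivery. You might notice only when the jars yielded no plantlets, too late for your slot. The telling check is to count cotyledonary embryos per explant from about week four.

I would leave dexamethasone out of the agar and supply it from beads. Make these from 10 µl drops of 1.6% alginate in 1% calcium chloride, equilibrate for over an hour in liquid MS, then soak in medium containing 10 µM dexamethasone. Start with a two-hour soak and one bead on each upper surface, giving controls solvent beads, and allow about eleven weeks to shoots.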